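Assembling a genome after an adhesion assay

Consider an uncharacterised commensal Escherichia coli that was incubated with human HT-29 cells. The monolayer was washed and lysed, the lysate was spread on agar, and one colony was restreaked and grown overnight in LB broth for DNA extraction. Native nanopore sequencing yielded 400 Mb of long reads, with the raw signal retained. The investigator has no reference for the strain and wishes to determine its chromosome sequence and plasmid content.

The choice of assembly input depends on what went into the extraction tube. When mammalian DNA dominates a library, even the reads left after host alignment can be rich in host repeats, which fragment assemblies and imitate plasmids. It is then worth additionally selecting reads that bear the bacterium's Dam adenine methylation.

In this example, the DNA came from a broth culture of a purified colony. The human cells were left behind at plating, so essentially all the reads are bacterial, and standard isolate assembly is appropriate. Selection by methylation would have no host material to remove and might discard reads from small plasmids.

Remove low-quality reads, avoiding a severe length cutoff. Calculate depth as total bases divided by expected genome size: 400 Mb over about 5 Mb gives roughly 80-fold before filtering, which is ample. Run a long-read assembler, polish the consensus, and inspect the graph for a closed chromosome with even coverage. Evaluate additional circular contigs in the normal way, by their read support, depth and replication genes.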